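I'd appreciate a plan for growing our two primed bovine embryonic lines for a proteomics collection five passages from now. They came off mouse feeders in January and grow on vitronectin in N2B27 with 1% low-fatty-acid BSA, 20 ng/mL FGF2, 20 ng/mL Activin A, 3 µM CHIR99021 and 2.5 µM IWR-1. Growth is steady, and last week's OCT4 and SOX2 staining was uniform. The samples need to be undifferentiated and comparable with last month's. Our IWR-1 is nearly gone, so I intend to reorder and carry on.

Yes, reorder it and keep your recipe.

An inherited IWR-1 requirement deserves another look when cells leave feeders for a medium with no added WNT stimulus. Feeders probably provide the signal it opposes, and on vitronectin with only FGF2 and Activin A, bovine cells can stay positive for OCT4 and SOX2 without it for at least four passages. Experience differs between labs, so you would need to verify that in your lines before adopting such a medium.

Yours, however, contains 3 µM CHIR99021, which activates WNT signaling. With that dose alone, expect both markers to be lost within four to five passages. With IWR-1 alongside it, expect them to persist. The inhibitor has a clear job here, and removing both compounds would spoil the comparison with last month's samples.

1. Calculate the medium needed for five passages and order enough IWR-1 to maintain 2.5 µM, with a margin. If your stock will run out before delivery, freeze cells and postpone the expansion.

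2. Dissolve the new material in DMSO and freeze small aliquots. Keep the final solvent concentration unchanged, and use last month's albumin and growth factor lots where possible.

3. Feed with complete medium on your existing schedule. Retain FGF2 for survival and Activin A to prevent differentiation.

4. Split 1:5 to 1:10 onto vitronectin every three to four days, with 10 µM Y-27632 at seeding. Record growth at each split. A flat monolayer is expected on this surface.

5. At the final passage, seed sister wells for OCT4 and SOX2 staining. Compare them with last week's images before committing the samples. If staining has weakened, check the medium preparation and the new inhibitor stock first.

6. Harvest at the same density and interval after feeding as last month, washing thoroughly to remove albumin. List both compounds in the sample records.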